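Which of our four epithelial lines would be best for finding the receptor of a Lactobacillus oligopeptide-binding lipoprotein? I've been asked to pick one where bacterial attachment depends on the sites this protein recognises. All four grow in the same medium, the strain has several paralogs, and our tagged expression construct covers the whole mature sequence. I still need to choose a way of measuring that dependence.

I could occupy the sites with free protein and see how much attachment survives. However, our construct includes more than the part facing the host. When a would-be inhibitor also has a handle for the incoming partner, each site it fills can become a new landing place.

A line rich in receptor could thus collect plenty of protein, and with it plenty of lactobacilli. It would show little inhibition, or a gain, and I might reject exactly the line I need.

The gain from a full-length adhesin rebinding bacteria can exceed tenfold, so the reagent has to be settled before the lines are compared. I'll assay binding to intact bacteria and to each line by cytometry, with antibody-only backgrounds. If bacteria bind it, I'll use the predicted structure to trim away the N-terminal region, accepting only a fragment that keeps host binding and loses all detectable bacterial binding.

Every line then gets fragment, full-length protein or irrelevant protein, together with bacteria for an hour. I'll begin at 0.1–10 µg/ml, extend to saturation if necessary, and choose by the fragment's inhibition.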